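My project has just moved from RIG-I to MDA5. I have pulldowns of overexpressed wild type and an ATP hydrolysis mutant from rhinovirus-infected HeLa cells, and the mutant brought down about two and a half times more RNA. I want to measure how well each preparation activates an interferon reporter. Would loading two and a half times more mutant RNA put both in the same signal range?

It may leave the mutant wells at background. Your adjustment assumes that the mutant still captures its full share of viral RNA. Hydrolysis-deficient RIG-I yields essentially inactive RNA, apparently because host RNA that it cannot release takes the place of viral ligands.

MDA5 needs its own test. Transfect equal masses alongside serial wild-type dilutions and an irrelevant-protein pulldown. After subtracting background, calculate the mutant's activity per nanogram times its RNA yield per recovered protein, both relative to wild type. Only a product near one justifies your adjustment. One far below that indicates missing activity.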